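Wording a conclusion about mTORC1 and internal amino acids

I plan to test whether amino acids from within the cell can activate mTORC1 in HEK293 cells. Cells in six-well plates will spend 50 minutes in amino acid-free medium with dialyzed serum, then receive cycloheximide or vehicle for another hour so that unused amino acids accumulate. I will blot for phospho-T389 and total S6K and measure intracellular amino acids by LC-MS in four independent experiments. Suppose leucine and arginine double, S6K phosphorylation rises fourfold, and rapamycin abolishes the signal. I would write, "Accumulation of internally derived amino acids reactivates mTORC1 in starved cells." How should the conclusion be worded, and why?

Start by separating what you measure from what connects the measurements. You would see amino acids rise and S6K phosphorylation rise after the same drug. Your sentence says that the first change causes the second, so ask whether cycloheximide could produce both even if the extra amino acids did nothing.

It could. Blocking translation stops amino acid consumption, but it also stops the replacement of short-lived proteins. Some of these restrain mTORC1, including REDD1, which can decay substantially within your one-hour treatment. Losing such a brake could raise S6K phosphorylation while leucine and arginine accumulate alongside it. Your explanation remains plausible, because mTORC1 senses both amino acids and usually needs some supply to respond well to other inputs. However, doubling a depleted whole-cell pool does not tell you whether its sensors saw enough to switch it on.

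Rapamycin cannot settle this. It shows that the phosphorylation depends on mTORC1, which both explanations predict. Four independent experiments likewise establish that the effect repeats, without identifying its cause. To claim causation, you would need the response to disappear when accumulation is prevented and return when those amino acids are restored.

Other doubts are less troublesome. Amino acid-free medium and dialyzed serum remove nearly all external free amino acids. Cells can digest some serum protein, but their own proteins are the likelier source over this short period. Total S6K controls for changes in protein abundance, and the vehicle group accounts for recovery that starvation alone would allow.

Write, "In amino acid-starved HEK293 cells, cycloheximide increased intracellular leucine and arginine and rapamycin-sensitive S6K phosphorylation, consistent with activation of mTORC1 by internally derived amino acids. Other effects of translation arrest, including loss of short-lived mTORC1 inhibitors, were not excluded." You can be confident in that wording, while the causal link remains plausible but unproven.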